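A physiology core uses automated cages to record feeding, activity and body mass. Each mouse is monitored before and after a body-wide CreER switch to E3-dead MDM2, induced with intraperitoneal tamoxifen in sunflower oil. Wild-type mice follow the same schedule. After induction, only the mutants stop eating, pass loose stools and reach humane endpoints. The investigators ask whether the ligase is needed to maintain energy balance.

**Why are the baselines and controls insufficient?**

Neither combines primed p53 with an abdominal dose of oily tamoxifen. Together these can injure the intestine even when each is tolerable.

**What should change?**

Give another group identical doses subcutaneously, repeat the recordings and examine gut histology. Verify equivalent recombination by PCR or reporter, since weak induction also preserves health.

**What would healthy, well-switched mutants mean?**

The collapse depended on the route, and the genotype is survivable. Support for this comes from few animals, so try a small group before filling the cages.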